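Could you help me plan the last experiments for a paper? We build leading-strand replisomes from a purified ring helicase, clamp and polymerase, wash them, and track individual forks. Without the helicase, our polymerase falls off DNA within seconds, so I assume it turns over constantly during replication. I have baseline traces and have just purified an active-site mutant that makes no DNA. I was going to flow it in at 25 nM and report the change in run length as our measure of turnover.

That number could mistake a steadier helicase for an absence of turnover. Your mutant may bind the helicase and prolong runs, whether or not it displaces anything. Nor does a short solo lifetime imply turnover, since a helicase can hold a polymerase for minutes.

Think of length as L ≈ v/(k₀(c) + k_ex·c), where v is fork speed and c is mutant concentration. Displacement contributes k_ex·c, but spontaneous stopping, k₀, can also vary with c. One comparison cannot determine both.

Your priority is to add a 25 nM wild-type condition beside the mutant and the washed baseline. Make sure the mutant is exonuclease-deficient too. If it gives shorter runs than wild type, exchange is likely. If both extend runs equally, favor stabilization.

Next, see whether the mutant lets the helicase unwind farther by itself, which would support that reading. The unwinding speed will also help you tell bare unwinding from synthesis.

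In the analysis, keep pause-free runs apart from total distance. Count three seconds or more below a tenth of the mean speed as a pause. Get your resolution from inactive tethers, and fit exponentials only to bins above it. If the baseline is barely resolved, "no shortening" is safer than a fold increase. Flag any synthesis that resumes with only mutant in solution, because the original polymerase must have stayed.

Then swap the roles, loading mutant first and offering wild type. Forks that remain silent argue against exchange.

Finish with a bulk time course in saturating mutant. If products lengthen normally and then stop around your unchallenged single-molecule total for the same proteins, the mutant does compete, but probably enters only after the resident leaves. Such replacement cannot cut runs below the washed baseline.

In the paper, describe extra polymerase binding as inferred, and leave displacement open at higher concentrations and on the lagging strand.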